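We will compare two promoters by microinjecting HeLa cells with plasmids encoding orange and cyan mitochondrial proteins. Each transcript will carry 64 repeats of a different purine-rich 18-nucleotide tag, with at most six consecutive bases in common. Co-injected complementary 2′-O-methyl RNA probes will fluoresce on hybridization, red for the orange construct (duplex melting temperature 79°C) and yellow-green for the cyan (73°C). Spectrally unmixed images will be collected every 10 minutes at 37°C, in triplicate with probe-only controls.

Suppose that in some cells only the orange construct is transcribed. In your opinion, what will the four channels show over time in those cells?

Hybridization probes rely on an accessible target and a large stability gap between correct and incorrect pairing. Purine-rich tags generally offer little self-complementarity, unless they contain G runs that form quadruplexes, and their pyrimidine-rich probes are unlikely to pair with each other. Both melting temperatures are far above 37°C, so I would ask whether the idle yellow-green probe could tolerate mismatches and bind the abundant orange transcript. That would need substantial pairing along the 18-mer. A six-base match is too short-lived at 37°C, and repeating it 64 times adds weak sites without making any one stable. The perfectly matched red probe also competes for those sites.

Pyrimidine-rich probes can also form triplexes with purine tracts in double-stranded DNA, so the silent cyan plasmid is a conceivable target. However, that binding needs a parallel sequence match and protonated cytosines. Your probes are designed to pair antiparallel, and nuclear pH disfavours protonation, so I would expect little signal from it.

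Unmixing, meanwhile, assumes stable spectra, and some orange proteins form a minor green species during maturation. Any resulting signal should be weak, late and mitochondrial, making it easy to distinguish from new nuclear RNA. Cells expressing the orange protein without probes provide the appropriate reference.

I would therefore expect red to rise first, in the nucleus and often as puncta, within roughly the first hour or so, with some cytoplasmic signal following as RNA is exported. Orange should appear in mitochondria roughly one to several hours later, after translation, import and maturation. It may keep accumulating after red levels off, because the probe supply is finite. Yellow-green should remain near its probe-only background, and cyan should stay at autofluorescence throughout.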